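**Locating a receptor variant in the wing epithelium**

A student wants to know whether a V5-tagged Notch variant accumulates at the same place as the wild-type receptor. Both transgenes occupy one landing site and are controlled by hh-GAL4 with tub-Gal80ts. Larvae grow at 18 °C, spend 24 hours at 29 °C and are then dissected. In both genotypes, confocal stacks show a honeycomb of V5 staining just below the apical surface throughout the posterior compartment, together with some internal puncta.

The ordinary reading applies: both proteins accumulate at the subapical cell boundaries. Confirm this by co-staining for E-cadherin, imaging both genotypes with identical settings and taking the anterior compartment as background. Compare several discs of each kind, and use organelle markers to identify the puncta.

A different interpretation is needed when discs are fixed only about two hours after Gal80ts is inactivated. Expression may then be confined to scattered single cells, with new Notch still in the endoplasmic reticulum around the nucleus. A missing honeycomb at that stage says nothing about a defect, and the isolated cells can serve as the start of a pulse-chase.

These larvae, however, were warm for a full day. Roughly 14 hours is enough for the honeycomb to form, so the sparse opening phase is long past and the tissue contains protein of many ages. That suits a question about where the receptor builds up. The student can compare the patterns directly and report similar localization, without drawing conclusions about the speed of delivery.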